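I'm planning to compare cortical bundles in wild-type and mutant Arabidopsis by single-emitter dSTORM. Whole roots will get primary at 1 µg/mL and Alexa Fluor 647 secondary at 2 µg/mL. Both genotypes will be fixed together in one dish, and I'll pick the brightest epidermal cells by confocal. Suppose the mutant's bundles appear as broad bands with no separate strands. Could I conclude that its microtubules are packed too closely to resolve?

Most reviewers would ask about fixation differences between batches, but your shared dish takes care of that.

My concern is that you favor brightness in a measurement that depends on isolated signals. When too many labels emit at once, software treats several as one and assigns a position between them. Light from other depths blurs the positions further. The most heavily labeled structures suffer most, so the error needn't be equal between samples.

Root walls restrict TIRF, leaving you with unfocused dye on top of autofluorescence, and bundles concentrate the emitters. A mutant with more microtubules per bundle could therefore give solid bands even at normal spacing. You would infer tighter packing from gaps that the imaging had filled in.

So that conclusion would not yet follow. Standard secondary concentrations can defeat dSTORM in whole roots, however good the confocal image looks. Not every lab finds this, so check it in both genotypes. Hold the primary steady and try 0.02, 0.04, 0.1 and 0.4 µg/mL secondary, expecting an optimum around 0.04-0.1. Choose the best precision, calculated with background, that leaves filaments continuous. Single microtubules should then measure 50-60 nm across, and neighbors about 70 nm apart should separate. Interpret the mutant's bands only if they persist under those conditions.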